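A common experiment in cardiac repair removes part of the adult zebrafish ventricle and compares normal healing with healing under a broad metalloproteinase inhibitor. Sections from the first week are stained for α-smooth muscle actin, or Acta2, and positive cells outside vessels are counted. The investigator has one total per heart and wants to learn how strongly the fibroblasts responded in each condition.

Each total equals F + N, where F counts Acta2+ fibroblasts and N counts other Acta2+ cells. After resection, fibroblasts induce postnb and fn1a/b but not detectably acta2, so activation need not raise F. Inhibition adds Acta2+ cells lacking a col1a2 fibroblast reporter, apparently raising N. The total therefore cannot establish activation or justify "myofibroblast-like". It follows that you must label fibroblasts independently and measure their numbers and postnb and fn1a/b expression. Co-stain to estimate F/(F + N), expecting nearly zero. Only one reporter supports that expectation, so verify it with another marker.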